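**Getting a nitrate reductase band from Symbiodiniaceae**

Symbiodiniaceae subcultured weekly into 500 μM nitrate give faint, inconsistent or absent nitrate reductase (NR) bands on western blots, even during exponential growth. These cultures seem the obvious positive control because they grow on nitrate, but their blank lanes establish neither a failed blot nor absent nitrate assimilation.

One untested explanation is that an enzyme pool too small to detect sustains growth. Alternatively, NR may be switched off at harvest because the ageing medium has lost nitrate or gained ammonium.

For a reproducible band near 110 kDa, hold cultures in nitrogen-free f/2 medium for four days, supply 500 μM nitrate, and harvest at three and six hours. This recipe works, but comes without a direct comparison against giving unstarved cultures fresh nitrate. It also changes the cells' nutritional state.

Induce under light at 150 μmol photons per square metre per second, because darkness weakens the signal. Supply all the nitrogen as nitrate, since replacing half with ammonium leaves NR near uninduced levels. Keep cells in nitrate until harvest, because the band vanishes within six hours without it.

For an unfamiliar strain, split three cultures, maintaining half of each normally and starving and inducing the rest. Harvest together, then blot equal protein with purified plant NR and a cytochrome f loading control. If only induced cells give clear bands near 110 kDa, adopt induction, although this result does not identify the cause. If routine cells repeatedly give that band clearly, skip starvation. If both are blank, the check is inconclusive, so examine the blot, extraction, antibody and induction.

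Weak routine bands and successful induction are established in *Breviolum minutum* SSB01 and *Symbiodinium microadriaticum* RSStyP-A, which need no such check. The effects of light, mixed nitrogen sources and nitrate removal are established in *B. minutum*. Other strains and reef conditions may differ. Nitrogen-depleted corals returned to natural seawater give a weaker signal that fades between three and six hours. Added nitrate does not reliably strengthen it there or in freshly isolated symbionts, and undepleted corals can stay blank despite enrichment.

A blank lane still calls for troubleshooting when purified NR or the loading control also fails. To learn how much NR cells normally hold, harvest them as they are, and to measure normal assimilation, use isotope incorporation in unstarved cells. When you need an algal positive control, use starved cells freshly induced with nitrate.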